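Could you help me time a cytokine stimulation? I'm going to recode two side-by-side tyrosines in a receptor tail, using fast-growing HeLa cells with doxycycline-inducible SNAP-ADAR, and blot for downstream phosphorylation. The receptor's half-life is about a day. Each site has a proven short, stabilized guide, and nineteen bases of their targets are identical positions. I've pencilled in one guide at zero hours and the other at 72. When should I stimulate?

The stimulation time depends on your gap, which reserves a single stretch of target for one reagent at a time. Reservations are useful when an occupant stays. They do little when it drops in, makes an irreversible change and goes, and being hard to degrade doesn't by itself mean that it stays.

Your guides are probably occupants of the second kind. Meanwhile, editing starts to wane after about three days in rapidly dividing cells. By the time receptor carrying the second change had accumulated, new receptor would increasingly have its first tyrosine back. You could read the remaining signal as evidence that these residues hardly matter.

Overlap need not make short SNAP-ADAR guides compete, since they appear to edit and depart. The evidence is narrow, but it favours trying them together first. Add doxycycline 24 hours ahead and keep it on. At time zero, reverse-transfect 50,000 cells per 96-well with one mix containing 2 pmol of each guide in 150 µL. Give both again at 48 hours and stimulate at about 72. That timing comes from work with single guides, so sequence a parallel well at stimulation to confirm that both sites are edited.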